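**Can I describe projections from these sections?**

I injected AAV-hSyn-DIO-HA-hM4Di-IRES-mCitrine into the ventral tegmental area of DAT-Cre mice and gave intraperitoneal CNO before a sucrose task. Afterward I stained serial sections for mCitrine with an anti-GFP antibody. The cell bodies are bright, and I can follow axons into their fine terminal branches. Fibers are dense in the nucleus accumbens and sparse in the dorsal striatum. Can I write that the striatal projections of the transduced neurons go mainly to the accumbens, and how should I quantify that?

**Best answer**

Yes, provided the measurements agree with what you see.

This reading becomes unsafe when the stained tag is fused to the receptor, as in hM4Di-mCherry. The tag then goes only where the receptor goes, so axons carrying little receptor can be missed even though systemic CNO inhibits their cell bodies. In your construct, the IRES causes mCitrine to be translated as a separate protein. It spreads through the cytoplasm independently of receptor trafficking, and it is the protein you stained. Your fine branches are well filled, so you can treat this as ordinary anterograde tracing without adding a mapping cohort.

1. Plot the labeled cell bodies in each mouse against an atlas. Record any spread into the substantia nigra, which innervates the dorsal striatum.
2. Select sections at matched levels along the striatum. Outline the accumbens and dorsal striatum from anatomical landmarks, with the reporter channel hidden.
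3. Image both regions with identical settings, avoiding saturation. Estimate background from similarly stained tissue that lacks the reporter.
4. Apply one threshold rule throughout, and divide the fiber-positive area by the area of each region to obtain density. Also sum the fiber-positive area across evenly spaced sections, since a large region can hold many fibers at low density.
5. Show the paired regional values for every mouse, using the animal as the unit of analysis.

If the accumbens dominates, write: "Within the striatum, mCitrine-labeled axons of the transduced neurons were found predominantly in the nucleus accumbens." Give the full construct and the antibody in your methods.

That sentence answers your anatomical question. As in any experiment with systemic CNO, describe the behavioral result as an effect of inhibiting the transduced population, including whatever outputs it has beyond the striatum.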